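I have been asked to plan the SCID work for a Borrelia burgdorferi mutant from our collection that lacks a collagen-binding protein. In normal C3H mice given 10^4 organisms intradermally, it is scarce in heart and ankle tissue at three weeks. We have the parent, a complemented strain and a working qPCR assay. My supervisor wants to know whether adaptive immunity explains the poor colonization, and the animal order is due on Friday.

Most people would give SCID mice the same 10^4 organisms and call the gene an immune evasion factor if the burdens matched. I could not trust that inference. A permissive host can let a feeble colonizer draw even, hiding a gap that might span one or two orders of magnitude at a tenfold lower dose. A ceiling on burden is the probable reason, but that is untested and the supporting evidence is sparse. My order needs to cover a check of our own.

I will begin with a SCID pilot of parent and mutant at both 10^3 and 10^4. If 10^4 already separates them, it will do for showing persistence. Otherwise, I want a dose where they separate while the parent infects dependably, well above the qPCR limit. If none does, I will say which range I tried.

Next comes confirmation in fresh animals, about ten each for parent, mutant and complemented strain. Doses that show no difference will be reported too.

To estimate how much immunity matters, I need normal and SCID mice on the same background at the same doses. For each tissue, I will calculate mean log10 parent burden minus mean log10 mutant burden, then test the strain-by-host interaction dose by dose. Setting SCID mice at 10^3 against normal mice at 10^4 could show persistence only. Wherever the mutant is undetectable, I will mark the gap as a minimum.

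I also need normal mice for inoculation-site samples on day three, since a deficit that early precedes adaptive responses. Later sera will help, because failure to seroconvert would suggest that infection never took hold.

If the defect survives in SCID mice, I will report a contribution independent of adaptive immunity, perhaps attachment or innate resistance, with evasion still possible. I will argue for immune dependence only if the strains stay equivalent near the parent's infectious threshold and the defect in normal mice tracks the adaptive response.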